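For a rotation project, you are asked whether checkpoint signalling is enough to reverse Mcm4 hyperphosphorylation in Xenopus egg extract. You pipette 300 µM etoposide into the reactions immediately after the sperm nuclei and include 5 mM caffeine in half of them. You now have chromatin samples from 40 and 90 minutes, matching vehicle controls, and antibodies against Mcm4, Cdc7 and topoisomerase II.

Question 1. What does this treatment do besides activating the checkpoint?

Answer. It traps topoisomerase II on chromatin that is still decondensing. Nuclear growth is stunted and less Cdc7 binds, probably because recruitment depends on assembly and import. Caffeine does not correct this deficit.

Question 2. If etoposide removes the Mcm4 shift and caffeine restores it, have you answered the project's question?

Answer. No, you have shown necessity only. The checkpoint recruits the phosphatase PP1, but excess Cdc7 normally keeps Mcm4 phosphorylated anyway. The shift probably disappears because the kinase deficit and increased dephosphorylation act together.

Question 3. How should you redesign and check the experiment?

Answer. Delay etoposide until nuclei have formed, about 30 minutes after sperm addition at 23 °C, and verify that the checkpoint still responds. Expect full-sized nuclei, less trapped topoisomerase, more Cdc7 and an essentially normal shift. Since experience differs among labs, test those expectations against additions at 0 and 15 minutes, keeping the caffeine controls and timing every harvest from sperm addition.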